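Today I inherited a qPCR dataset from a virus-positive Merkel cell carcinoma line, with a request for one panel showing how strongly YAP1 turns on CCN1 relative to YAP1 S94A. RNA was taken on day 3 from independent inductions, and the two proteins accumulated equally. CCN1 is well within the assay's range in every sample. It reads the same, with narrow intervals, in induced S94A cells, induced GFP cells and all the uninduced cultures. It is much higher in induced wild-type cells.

The usual approach is to divide wild-type by mutant, and its flaw is that any effect of the mutant gets credited to wild-type. That matters for T antigen in these cells, where S94A can raise expression while wild-type lowers it, making repression look too strong.

Does it matter for my panel? On a log2 scale, the direct comparison gives W − M, where W and M are the wild-type and mutant induction responses after subtracting the GFP response. For CCN1, S94A sits tightly with GFP and the uninduced cultures. M is therefore effectively zero, and the direct comparison gives W. There is no shifted baseline to correct.

I will make the panel as requested. I will normalize CCN1 to the reference genes, calculate ΔΔCt = ΔCt(induced wild-type) − ΔCt(induced S94A), and plot 2^(−ΔΔCt) with a confidence interval. The two-sided test will use the ΔCt values from independent inductions. My legend will say that CCN1 induction requires an intact TEAD-binding site, and it will keep that conclusion to this transcript.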